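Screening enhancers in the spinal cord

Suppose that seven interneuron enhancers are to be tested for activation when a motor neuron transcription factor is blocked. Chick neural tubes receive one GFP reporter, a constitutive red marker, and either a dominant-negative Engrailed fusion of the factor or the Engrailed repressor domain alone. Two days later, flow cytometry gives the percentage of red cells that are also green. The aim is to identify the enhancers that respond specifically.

A significant increase is insufficient, because such fusions can raise even unrelated enhancers roughly 2- to 4-fold while an enhancerless vector stays silent. That range is thinly supported, so measure your own background. Under both effectors, include a detectably active enhancer from an unrelated spinal cell type, in the same backbone. The factor must not specifically control that enhancer or cell type. For each reporter, divide the mean percentage with the fusion by that with the repressor alone. Accept a significantly increased candidate only when this ratio clearly exceeds the unrelated enhancer's in two independent experiments.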